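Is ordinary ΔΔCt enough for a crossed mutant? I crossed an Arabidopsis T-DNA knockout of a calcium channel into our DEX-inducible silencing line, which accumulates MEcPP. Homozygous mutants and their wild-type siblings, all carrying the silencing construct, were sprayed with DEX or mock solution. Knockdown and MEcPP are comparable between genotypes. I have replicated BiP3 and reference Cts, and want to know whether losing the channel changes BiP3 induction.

**Accepted answer:** It is enough. Trouble can arise when a second construct requires estradiol, which can itself dampen MEcPP-driven BiP3 induction, even without XVE and with knockdown and MEcPP unchanged. In those experiments, the parent given both inducers takes priority over mock groups. Your T-DNA knockout needs no estradiol, so your design stands.

Calculate Ct(reference) − Ct(BiP3) for each biological replicate, take the DEX mean minus the mock mean within each genotype, and compare those differences. Report the genotype × DEX interaction from a two-way ANOVA with its confidence interval.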